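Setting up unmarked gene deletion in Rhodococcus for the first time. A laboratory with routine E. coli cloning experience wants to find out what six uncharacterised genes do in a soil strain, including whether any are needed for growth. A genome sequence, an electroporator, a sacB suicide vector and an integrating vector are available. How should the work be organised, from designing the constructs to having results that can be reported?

First establish antibiotic sensitivity, electroporation using the integrating vector, and sacB killing on 10% sucrose. Take one dispensable gene through as a control.

Design in-frame deletions with 1 kb flanks, retaining a few terminal codons to protect neighbouring genes. Sequence the constructs, electroporate and confirm integration by PCR, switching to conjugation from S17-1 if a mobilisable vector electroporates poorly. Grow without antibiotic, plate on sucrose and screen antibiotic-sensitive colonies with primers outside the flanks. Keep two independent mutants per gene.

If about 50 resolved colonies are all wild type, repeat with an integrated second copy. Deletion only then does not establish essentiality, since allelic exchange can miss viable mutants. Try swapping that copy for a differently marked empty vector, alongside a gene-carrying control. Similar numbers of verified swaps mean the gene is dispensable and give you the null. Swaps only with the control support essentiality on that medium. Swapping may not work in your strain, so use depletion if both fail.

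Report sequence-verified mutants, triplicate growth curves and phenotypes suggested by gene context, alongside wild-type and complemented strains. Allow four to six months.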